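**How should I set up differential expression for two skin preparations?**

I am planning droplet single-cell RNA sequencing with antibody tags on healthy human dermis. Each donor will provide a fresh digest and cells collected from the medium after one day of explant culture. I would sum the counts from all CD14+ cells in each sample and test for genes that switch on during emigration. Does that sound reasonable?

**Best answer:** Split the CD14+ cells before summing. A digest contains CD1c+ dendritic-like and CD1c− macrophage-like cells, whereas the one-day emigrants can be essentially all CD1c+. Summing everything would then make macrophage genes seem to switch off and dendritic genes seem to switch on, even if no cell changed.

You don't need to sort. Include a CD1c antibody tag, identify the subsets using that and their wider expression profiles, and sum counts per donor, preparation and subset. Surface CD1c can slip a little in culture, so try including dim cells first. Keep the CD1c− cells in your dataset.

Labs don't all see this split, and direct evidence of retention is sparse. Check it by flow in two or three donors, counting both subsets in fresh tissue, emigrants including those stuck to the plastic, and the spent explant. If the totals don't balance, culture the sorted subsets for a day to test for death or conversion.

Matched comparisons will still include digestion and culture effects. If only CD1c+ cells leave, test CD1c+ against CD1c+. If both subsets leave, run a separate test for each.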